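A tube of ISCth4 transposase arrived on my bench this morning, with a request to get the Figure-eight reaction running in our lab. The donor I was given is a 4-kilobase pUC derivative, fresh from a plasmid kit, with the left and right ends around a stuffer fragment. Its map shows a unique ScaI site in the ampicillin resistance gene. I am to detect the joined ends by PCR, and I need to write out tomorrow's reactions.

First I will digest the donor with ScaI and clean it up, before any transposase goes in. That opens the backbone while preserving both ends and their flanks. Kit plasmid is largely supercoiled, and ISCth4 can look dead on such a donor despite favoring supercoiled targets for integration. Cutting afterward would be too late. I will carry the same amount of undigested plasmid as a comparison, cut it after stopping, and amplify both with outward-facing primers. The evidence is only qualitative, so any claim about fold difference will need quantitative PCR.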